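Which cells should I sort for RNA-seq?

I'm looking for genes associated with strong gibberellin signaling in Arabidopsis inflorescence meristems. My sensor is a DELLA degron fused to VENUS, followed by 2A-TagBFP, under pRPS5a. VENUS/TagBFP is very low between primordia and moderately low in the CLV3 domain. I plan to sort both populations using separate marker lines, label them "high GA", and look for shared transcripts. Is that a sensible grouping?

Best answer: Hold off on labeling the CLV3 cells. With that promoter and fluorophore pair, the meristem center has a reduced ratio even when VENUS carries no degron. Nobody has established why. If this explains your dip, requiring transcripts to appear in both populations could discard the genes you want.

Before sorting, grow a nondegradable line with the same promoter, fluorophores, linker and localization. Include a degron-free version, because a hormone-insensitive degron construct can be silenced. Image it exactly like the sensor, in the same cell layer. Scale each control meristem to its peripheral median, align by center and primordia, and average to see the baseline.

Next, take each plant's uncorrected central ratio over its peripheral ratio. Divide the sensor average by the control average, and bootstrap plants from both lines. Call the CLV3 cells "high GA" only if that quotient sits convincingly below one. It may, since real signaling can coexist with the artifact. Otherwise, leave them unclassified. Your population between primordia keeps its label wherever the control is flat.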